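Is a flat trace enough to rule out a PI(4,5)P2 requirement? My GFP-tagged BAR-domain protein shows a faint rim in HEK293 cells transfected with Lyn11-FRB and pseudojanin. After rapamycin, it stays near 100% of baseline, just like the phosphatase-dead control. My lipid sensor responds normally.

Every baseline you measured already includes Lyn11-FRB, which can itself reduce membrane binding. Neither normalization nor dead phosphatase exposes that. How often it happens is unknown, so compare matched cells with and without anchor, using unnormalized 100 × membrane/(membrane + cytosol) from mean intensities. A drop toward free GFP means little was left to release.

Then omit the anchor and express constitutive 5-phosphatase IV for approximately 14 hours, verifying depletion in separate wells. Rim loss relative to inactive enzyme and protein alone supports a requirement, without proving direct binding.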